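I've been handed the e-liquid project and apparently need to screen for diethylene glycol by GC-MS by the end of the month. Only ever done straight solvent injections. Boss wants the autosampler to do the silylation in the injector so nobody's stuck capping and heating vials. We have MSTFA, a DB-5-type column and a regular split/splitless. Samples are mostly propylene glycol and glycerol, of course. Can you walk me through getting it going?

Dilute heavily, because the propylene glycol and glycerol consume MSTFA too. Start with 10 mg of liquid in 10 mL of dry acetonitrile, with deuterated diethylene glycol as internal standard, since conversion may be partial. A 0.1% limit then corresponds to 1 µg/mL.

Program a sandwich of 1 µL MSTFA, 0.2 µL air and 0.5 µL sample. Use a deactivated wool liner and retention gap, one minute splitless, and ramp the oven from 60 °C at 10 °C/min to 280 °C. Wash with dry solvent, never alcohols.

Start the inlet at 100 °C, since MSTFA boils near 130 °C and may leave a hot liner before reacting. This doesn't hold everywhere, so compare replicate spikes from 80 to 250 °C, judging raw areas and precision rather than internal standard ratios. Run blanks for carryover, as a cool liner can collect glycerol.

Choose SIM ions from a scanned standard, avoiding m/z 73 and 147, and check separation from the huge glycerol peak nearby, trying a 20:1 split if it overloads. Calibrate in clean matrix, including blanks and spikes at your limit.

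If spikes vary, dilute further. Failing that, have the autosampler premix in vials, or run underivatized on a wax column.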